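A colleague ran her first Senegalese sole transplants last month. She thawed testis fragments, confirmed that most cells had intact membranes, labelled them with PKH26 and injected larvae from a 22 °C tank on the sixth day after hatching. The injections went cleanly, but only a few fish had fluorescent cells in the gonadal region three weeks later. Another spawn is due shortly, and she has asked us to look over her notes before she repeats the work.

Most people would first try more cells, or even younger hosts to get ahead of the immune system. Neither addresses the likeliest problem, which is that her larvae had not begun metamorphosis. Such early hosts usually yield around one positive in ten at most. At the onset of metamorphosis she can hope for nearer one in four, with the advantage gone by the time it finishes. The gonad may be receptive only briefly, although the mechanism is unproven.

She should keep her cell preparation and move the session to about day 10 at 22 °C. Daily checks will show when larvae reach roughly 5.2 mm and one eye starts to shift. Those are the fish to inject, and fully settled ones should be excluded. Waiting carries no evident survival cost.

She should then rear replicate groups at about 20 °C with uninjected siblings and, after three weeks, divide positives by fish examined. Since the ideal day is only loosely defined, small groups injected on days 9 and 11 would help her refine it.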